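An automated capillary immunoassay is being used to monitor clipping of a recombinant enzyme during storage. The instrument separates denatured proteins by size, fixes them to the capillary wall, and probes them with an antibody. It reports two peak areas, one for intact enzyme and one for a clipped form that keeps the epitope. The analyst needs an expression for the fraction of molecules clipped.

Each area is A = rn, where n is molar amount and r is signal per mole. Hence the clipped fraction is (A_clip/r_clip)/(A_clip/r_clip + A_intact/r_intact). This reduces to the plain area fraction only when the responses match, which a common epitope does not guarantee.

Evidence for unequal responses is sparse and comes from membrane blots, so determine yours without relying on the antibody alone. Run a purified, partly clipped reference on a Coomassie gel, estimating each n as stain intensity over sequence-calculated mass. Run that reference in the capillary, keeping both measurements linear, and calculate r = A/n.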